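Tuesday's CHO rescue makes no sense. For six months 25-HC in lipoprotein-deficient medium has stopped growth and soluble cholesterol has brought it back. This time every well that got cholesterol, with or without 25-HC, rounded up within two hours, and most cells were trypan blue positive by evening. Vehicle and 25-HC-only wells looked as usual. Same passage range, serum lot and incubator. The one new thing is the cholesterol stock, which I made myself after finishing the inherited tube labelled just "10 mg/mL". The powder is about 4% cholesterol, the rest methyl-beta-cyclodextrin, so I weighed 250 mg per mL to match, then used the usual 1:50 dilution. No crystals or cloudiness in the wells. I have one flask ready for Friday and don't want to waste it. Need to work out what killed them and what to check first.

Most likely it was a 25-fold overdose, because the old "10 mg/mL" meant total powder. That would give 8 µg/mL cholesterol, whereas yours delivered 200 µg/mL with nearly 4 mM cyclodextrin, enough to explain rapid membrane damage.

1. Dilute some stock 25-fold to 10 mg/mL powder, then use it at 1:50. Check the previous owner's notes if available.
2. Before Friday, test that against Tuesday's dose on spare cells or surviving vehicle wells. Only Tuesday's dose should cause rounding at two hours. If both do, remake the stock, checking the solvent and powder.
3. On Friday, run 4, 8 and 16 µg/mL cholesterol with and without 25-HC, and reseed some cells as a backup.

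Label the new tubes with both powder and cholesterol concentrations.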